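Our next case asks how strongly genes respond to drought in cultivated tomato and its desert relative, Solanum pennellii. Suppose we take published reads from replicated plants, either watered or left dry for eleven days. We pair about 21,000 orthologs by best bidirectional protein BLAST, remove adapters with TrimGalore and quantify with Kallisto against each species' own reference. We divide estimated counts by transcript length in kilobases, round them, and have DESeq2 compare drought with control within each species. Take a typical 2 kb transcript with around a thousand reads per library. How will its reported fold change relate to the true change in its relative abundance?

Let's put one gene on the board, with 1,000 reads in watered plants and 2,000 under drought at equal effective depth. Dividing by 2 kb gives us 500 and 1,000, so the ratio is still two. We compare within a species against one reference, so the same length appears above and below the line and cancels. DESeq2's size factors also work from gene-by-gene ratios between samples, so they should barely move.

Could rounding spoil that? We change a value near 500 by at most 0.5, or 0.1%. We would need counts down in single figures for rounding to matter much, and this transcript is far above that.

The more serious concern is that DESeq2 expects actual counts and infers sampling noise from their size. At 1,000 reads, counting noise is about 3.2%, whereas at 500 the model assumes about 4.5%. We can set those beside biological variation among plants of, roughly, 20%. Combined in quadrature, they give 20.2% and 20.5%, and the fitted dispersion can absorb some of even that difference. Standard errors, and any fold-change shrinkage, should therefore change very little. The division matters more for long, weakly expressed transcripts, where it discards apparent information, and for very short ones, where it inflates it. Some borderline significance calls could change there, but our gene is in neither group.

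So we expect the reported fold change to track the true change in relative abundance closely, within ordinary sampling error, in both species. A true doubling should come out near twofold, or a log2 fold change of about one. Supplying undivided counts through tximport is the better practice for genome-wide testing, but it would give essentially the same estimate for this transcript.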